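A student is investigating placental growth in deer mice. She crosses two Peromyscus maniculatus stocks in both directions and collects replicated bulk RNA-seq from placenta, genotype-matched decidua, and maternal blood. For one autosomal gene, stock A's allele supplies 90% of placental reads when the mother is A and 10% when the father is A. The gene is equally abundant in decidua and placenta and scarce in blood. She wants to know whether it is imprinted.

**1. How should she score and screen the gene?**

Its bias is the difference between the two A shares, 0.90 − 0.10 = 0.80. She should calculate r, decidual expression divided by placental expression, for every gene. Among genes expected to be biallelic, bias is roughly c × r, so the slope estimates the maternal contamination c. She then subtracts c × r from each score.

She should require a significant, replicated absolute bias of at least 0.4, discard genes with r above 3 and blood-enriched new candidates, and retest new maternal hits against 0.7 using her highest c. Supposing c is typically 0.05 and at most 0.08, this gene scores 0.75 and 0.72. It clears both cutoffs.

**2. Does passing make a maternal source unlikely?**

No. The subtraction assumes that the attached maternal cells resemble the decidua as a whole. In fact, they come from the narrow zone contacting invasive trophoblast, whose distinctive transcripts are swamped in the reference.

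Suppose those cells provide 5% of sample RNA and express this gene at sixteen times the sample average. They then supply f = 0.8 of its transcripts. Even with perfectly biallelic trophoblast, the maternal share is (1 + f)/2 = 90% in both crosses. Meanwhile, r can remain 1 and the corrected genome-wide ratio can be 50:50.

**3. What would settle the question?**

She should first compare her new hits with validated imprinted genes. A heavily maternal list with little nearby parent-specific methylation suggests carryover, though methylation-independent imprinting exists. Next, she should localize the RNA in tissue sections. Staining in adjacent maternal cells makes the bulk result ambiguous regardless of trophoblast staining.

The deciding measurement is allele usage in cultured trophoblast or cells with a verified fetal genotype. Without it, she should exclude the gene from imprinting analyses and state that either explanation remains possible.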